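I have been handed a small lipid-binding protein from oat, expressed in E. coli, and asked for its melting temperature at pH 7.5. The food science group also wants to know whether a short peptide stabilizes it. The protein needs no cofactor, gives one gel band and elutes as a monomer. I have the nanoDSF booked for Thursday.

A quick melt could credit the protein with stability that belongs to stray metal. Surface histidines can carry zinc through purification, however clean the gel looks. I will keep half untreated and mix the rest with washed, buffer-equilibrated Chelex, about 50 mg/mL for an hour, treating buffer and peptide separately. After removing the resin and rechecking pH and concentration, I will melt both halves in triplicate, with and without peptide. A drop beyond replicate scatter suggests metal, which I will check with EDTA and add-back. My baseline and shift will come from treated samples.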